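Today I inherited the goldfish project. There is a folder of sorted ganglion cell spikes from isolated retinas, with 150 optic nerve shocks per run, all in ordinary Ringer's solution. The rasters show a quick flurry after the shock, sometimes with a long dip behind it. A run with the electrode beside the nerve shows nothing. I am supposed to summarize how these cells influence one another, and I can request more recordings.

A rushed summary would count every flurry as electrical coupling and could badly exaggerate it. Shocking the nerve might itself leave cells briefly more excitable. The off-nerve run cannot exclude that, and neither can restricting myself to cells without antidromic spikes.

I will take cells above 1 Hz and test early and late time bins against the 320 ms before the shock, bootstrapping trials with Bonferroni correction. From this folder, I can claim only that the flurry needs nerve stimulation.

What I really need is the same cells before and during 100 µM meclofenamic acid. Losing the dip would show that this gap-junction blocker acted. If the flurry stays, coupling alone probably does not explain it. I will also request separate runs in 100 µM picrotoxin plus 1 µM strychnine, since a dip sensitive to both treatments would implicate coupled inhibitory amacrine cells.

My expectation comes from sparse salamander work, so goldfish could differ. Even a surviving flurry would make intrinsic excitability merely plausible, with efferents, excitatory synapses and incomplete block still open.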